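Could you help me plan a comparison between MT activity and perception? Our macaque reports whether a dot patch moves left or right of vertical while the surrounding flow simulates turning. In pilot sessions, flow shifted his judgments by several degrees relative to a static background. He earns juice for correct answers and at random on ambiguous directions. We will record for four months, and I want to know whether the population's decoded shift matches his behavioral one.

Protect the behavioral benchmark first. Despite random rewards, his remaining errors fall mostly on one side, so compensating pays, and reports can drift away from perception within weeks.

Interleave static backgrounds and, after every trial, update a joint fit: Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is direction, λ lapses, Φ the cumulative normal, S_c noise, D shared decision bias, and P_c each background's perceptual shift (zero when static). Take priors from your pilots. Reward "right" above the estimated P_c and "left" below, excluding D. Compare your decoded shifts with P_c.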